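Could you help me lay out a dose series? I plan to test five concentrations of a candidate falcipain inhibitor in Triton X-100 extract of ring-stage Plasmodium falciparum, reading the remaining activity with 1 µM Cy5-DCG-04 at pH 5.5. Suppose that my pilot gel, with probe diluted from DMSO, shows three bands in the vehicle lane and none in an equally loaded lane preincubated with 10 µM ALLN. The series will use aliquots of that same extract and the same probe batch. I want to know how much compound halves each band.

Keep diluting the probe from DMSO, as in your pilot.

Ring-stage Triton extracts do often call for more. Standard Cy5-DCG-04 is an ethyl ester, and in this material it can label a number of proteins, only a few of which are active cysteine proteases. The others show up as bands that survive ALLN, and the remedy is to incubate the probe in 10 mM NaOH and 10% DMSO for 1 h before use. Your ALLN lane, however, is empty. Since you are keeping both the extract and the probe batch, there is no background for that treatment to reduce.

Run the series as follows.

1. Thaw the extract on ice and divide it into seven equal portions at pH 5.5, keeping the buffer and protein concentration of the pilot.
2. Give five portions your compound, one portion vehicle, and the last 10 µM ALLN. Match the solvent concentration throughout and preincubate for 30 min.
3. Add untreated Cy5-DCG-04 to 1 µM. For instance, 0.5 µl of a 100 µM dilution in DMSO suits a final volume of 50 µl.
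4. Label for 1 h at room temperature, protected from light, and stop the reactions by heating in SDS sample buffer.
5. Load equal protein from all seven on one SDS-PAGE gel. Scan for Cy5 at a setting that saturates none of the bands.
6. Measure each band, subtract the signal at the same position in the ALLN lane, and divide by the similarly corrected vehicle signal.
7. Plot that fraction against the logarithm of compound concentration and estimate where it crosses 0.5. Repeat the series, and report the values along with the preincubation and labelling times.

All three bands qualify as inhibitor-sensitive, so go ahead and quantify them with the untreated probe.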